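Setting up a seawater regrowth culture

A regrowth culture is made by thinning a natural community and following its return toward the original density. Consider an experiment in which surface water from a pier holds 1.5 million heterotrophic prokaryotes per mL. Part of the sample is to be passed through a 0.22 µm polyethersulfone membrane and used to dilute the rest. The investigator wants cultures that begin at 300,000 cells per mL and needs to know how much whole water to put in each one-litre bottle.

Simple proportion suggests 200 mL, but the filtrate supplies cells too. Around one in ten passes the membrane. These cells are smaller on average than those retained and include proportionally more Pelagibacterales, Actinomarina and Marine Group II archaea.

Membrane materials differ, so measure passage for each batch. Count stained whole water, fresh filtrate and a cell-free blank with one set of cytometer settings that detects small, dim cells. Subtract the blank from both samples and divide filtrate by whole water to obtain f. Filtrate no higher than the blank means negligible starting carryover. When counts are unavailable, take f as 0.12 for polyethersulfone.

For whole-water abundance N and whole-water fraction D, the mass balance is:

N₀ = N × [D + (1 − D) × f]

At f = 0.12, the 200 mL recipe gives 444,000 cells per mL, about half again the target. Rearranging gives D = (N₀/N − f)/(1 − f), or 0.09 here. Mix about 90 mL of whole water with 910 mL of filtrate, incubate a filtrate-only control alongside, and calculate growth from each culture's time-zero count.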